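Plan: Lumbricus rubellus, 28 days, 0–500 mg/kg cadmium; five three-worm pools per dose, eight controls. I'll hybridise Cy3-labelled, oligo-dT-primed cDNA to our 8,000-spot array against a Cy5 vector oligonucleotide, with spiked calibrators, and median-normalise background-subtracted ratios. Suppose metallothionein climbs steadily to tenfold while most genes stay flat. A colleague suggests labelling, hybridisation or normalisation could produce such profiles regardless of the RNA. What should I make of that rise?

The telling detail is that metallothionein rises while most genes stay flat. The Cy5 oligonucleotide binds vector sequence shared by the spots, so it corrects for deposited DNA and provides the same reference at every dose. Every worm sample carries Cy3, so dye bias is shared by controls and treated pools.

Could the platform still manufacture the rise? Oligo-dT priming, transcript length and probe efficiency affect how bright a given gene looks, but they largely cancel when the same spot is compared across doses. A poor labelling reaction or hybridisation shifts many spots together. Median normalisation removes that overall shift, and its assumption that most genes are unchanged is met here. It applies one factor to each array, so it cannot lift one gene tenfold above its neighbours.

An artefact would have to single out metallothionein and grow in step with cadmium across five independent pools per dose, relative to eight controls. Nothing in this procedure offers a plausible way to do that. The spiked calibrators also show directly whether known inputs are recovered consistently. Background and saturation can blur the exact fold change, with saturation tending to understate it.

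Read the rise as a real, dose-dependent increase in metallothionein transcript, roughly tenfold at the top dose. It is the expected response of an earthworm making more metal-binding protein to sequester cadmium.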